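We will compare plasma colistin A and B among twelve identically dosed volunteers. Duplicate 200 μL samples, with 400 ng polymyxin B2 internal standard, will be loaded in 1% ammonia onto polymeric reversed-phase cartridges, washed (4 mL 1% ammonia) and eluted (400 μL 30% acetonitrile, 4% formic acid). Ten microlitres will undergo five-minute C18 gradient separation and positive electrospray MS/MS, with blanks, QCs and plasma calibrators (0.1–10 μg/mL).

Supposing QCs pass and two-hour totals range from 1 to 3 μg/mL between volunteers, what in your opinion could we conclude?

You could conclude that two-hour plasma colistin really differs about threefold among these volunteers despite identical dosing.

Donor-specific ion suppression or enhancement could explain that spread only by shifting the ratio of colistin to internal standard severalfold. That is implausible here. Extraction removes salts and most protein, and the weak 30% acetonitrile eluent should leave most phospholipids on the cartridge. Polymyxin B2 is also a close structural relative that elutes nearby, so it should share much of any remaining effect. Residual differences of very roughly 10–20% could reorder volunteers with similar values, but would not turn 1 μg/mL into 3. With QCs passing and results within the calibrated range, the variation stands.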